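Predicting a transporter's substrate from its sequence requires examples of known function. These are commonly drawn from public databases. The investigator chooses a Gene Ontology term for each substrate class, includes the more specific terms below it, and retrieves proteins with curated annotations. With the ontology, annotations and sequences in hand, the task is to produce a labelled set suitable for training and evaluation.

Inspect the terms before retrieving proteins. An is_a link can itself be wrong, creating false labels that survive every evidence filter. For example, the 2025-03-16 release classes glutamate-gated ion channels (GO:0004970) under amino acid transporters (GO:0015171), although they conduct inorganic ions.

List the descendants that contribute proteins, and check that each definition implies movement of the substrate across a membrane. Subtract every misplaced term with its descendants, then collect proteins annotated directly to what remains. Larger misplaced families do more damage. If all contributing terms fit in your release, no pruning is needed.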